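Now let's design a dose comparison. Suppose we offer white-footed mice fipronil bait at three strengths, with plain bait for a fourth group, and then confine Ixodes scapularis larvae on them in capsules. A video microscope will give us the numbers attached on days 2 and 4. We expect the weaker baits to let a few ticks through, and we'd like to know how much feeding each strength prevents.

A fall in attached larvae captures less of the successful feeding on treated mice than on controls. Subtract those two counts, then, and a partly protective dose looks about 10 to 15 points better than it should, perhaps even perfect. So catch the ticks that finish. Put every mouse over its own tray of water, and pick out replete larvae twice daily until day 4 is over and feeding has ended. Average the catch per mouse, calling it C for controls and T for a given dose, and score that dose as 100 × (C − T) / C.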